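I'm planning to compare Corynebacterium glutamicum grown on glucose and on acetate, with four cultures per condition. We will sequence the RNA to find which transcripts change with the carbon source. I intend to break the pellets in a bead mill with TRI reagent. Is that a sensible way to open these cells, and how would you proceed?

Yes, use the mill. Shearing matters when you need long genomic DNA from this bacterium, for which warm Zymolyase and detergent lysis is an option. You are collecting RNA, so broken chromosomes cost you nothing, and fast disruption in denaturant protects the transcripts. Harvest quickly, freeze the pellets and beat them in TRI reagent with 0.1 mm beads, cooling between bursts. Add chloroform, recover the aqueous phase, purify the RNA and treat it with DNase. Confirm its integrity, deplete ribosomal RNA and prepare all eight libraries together.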